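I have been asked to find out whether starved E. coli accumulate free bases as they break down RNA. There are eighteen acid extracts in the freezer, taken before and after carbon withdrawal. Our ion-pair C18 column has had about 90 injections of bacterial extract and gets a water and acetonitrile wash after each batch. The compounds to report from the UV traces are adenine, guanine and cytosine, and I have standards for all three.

Does that column history call for extra care? It would if I were measuring ppGpp, whose peak can split after 30–50 injections, probably because accumulated divalent metals bind its phosphates. I would then schedule washes with 50 mM EDTA at pH 8.0 and might still need a separate anion-exchange run. But my three compounds are free bases, with no phosphate groups, so that mechanism does not apply. I will keep the normal solvent wash, run the standards, integrate the peaks and read the concentrations from the calibration curves.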